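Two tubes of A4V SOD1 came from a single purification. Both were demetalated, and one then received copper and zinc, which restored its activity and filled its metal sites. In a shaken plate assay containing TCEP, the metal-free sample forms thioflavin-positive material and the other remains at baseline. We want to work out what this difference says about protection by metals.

Most people would subtract the curves and call the difference metal protection. But copper both binds and catalyzes cysteine oxidation, sometimes irreversibly, so the difference combines binding with possible modification. Occupancy and activity cannot reveal the second contribution. Isolating the first therefore takes a thiol count, by maleimide-PEG gel shift, and a reference that acquired its metals in cells. Compare labeling and aggregation against that reference, then strip the reloaded sample again. If thiols persist and aggregation returns, binding explains the block. If not, compare cell-metalated with metal-free protein, stating actual occupancy.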